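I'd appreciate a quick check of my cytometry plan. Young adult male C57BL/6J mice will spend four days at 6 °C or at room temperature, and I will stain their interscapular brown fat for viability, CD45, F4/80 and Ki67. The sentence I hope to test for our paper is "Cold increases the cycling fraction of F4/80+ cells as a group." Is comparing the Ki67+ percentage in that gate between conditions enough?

Yes, that comparison answers your question. Extra identification becomes necessary when someone reads this gate as showing macrophage division, because dendritic cells carry most immune proliferation transcripts in brown fat at this point, and some express the F4/80 gene. Your sentence concerns F4/80+ cells collectively, which is exactly what the gate measures, whatever mixture it contains.

Gate live CD45+ F4/80+ singlets consistently across samples, calculate the Ki67+ percentage for each mouse, and compare the two groups. Run the panel as it stands and keep your wording.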